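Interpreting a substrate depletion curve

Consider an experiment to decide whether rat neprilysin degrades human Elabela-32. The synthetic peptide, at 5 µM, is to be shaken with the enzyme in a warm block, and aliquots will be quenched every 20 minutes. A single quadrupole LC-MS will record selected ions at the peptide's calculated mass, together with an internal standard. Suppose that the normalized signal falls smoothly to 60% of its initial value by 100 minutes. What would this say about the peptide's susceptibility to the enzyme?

Most analysts would first fit an exponential and report a proteolytic half-life of a little over two hours. For this peptide, that figure would be spurious. Elabela-32 resists rat neprilysin but oxidizes during the incubation, and the oxidized form can approach half the total within two hours with no detectable cleavage. Its ions lie outside the selected windows, so the instrument counts full-length chains as lost. To measure cutting, proceed as follows.

1. Acquire full scans of the reaction, over m/z 300–1200, at the start and at two hours. Search for both fragments and oxidized full-length peptide. Each oxygen adds 16 Da and moves an ion of charge z by 16/z, so a 5+ ion moves by 3.2.

2. Resolve any ambiguous shift. A cut within a disulfide loop adds 18 Da and releases no fragments. Reducing the disulfide lets the pieces of a cut chain separate.

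3. Record the unmodified and oxidized full-length ions in every aliquot, including the first, which may already contain a little oxidized peptide.

4. Calculate R = (unmodified area + oxidized areas)/internal standard area. The uncleaved fraction at time t is R(t)/R(0).

5. Examine this total, which assumes that the forms give similar signals per mole. If it drifts as oxidation rises and no fragments appear, first try calibrating with an oxidized standard.

The sum is the essential step, and it works whatever drives the oxidation, which is not established. Subtracting an enzyme-free control is a valid alternative only if side-by-side incubations, scanned promptly, show the same rise in oxidation with and without enzyme.

Assign a proteolytic half-life only when the total falls and fragments grow. If the missing 40% reappears as oxidized peptide and the scans show no fragments, report no detectable cleavage.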